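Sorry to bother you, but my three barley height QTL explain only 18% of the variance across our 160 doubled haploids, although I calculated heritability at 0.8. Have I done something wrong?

Probably not, as that gap is common. Heritability counts all the genetic variation, whereas your 18% counts only loci that cleared the significance threshold. With 160 lines, you will miss many QTL explaining under about 5% each, and together those can account for much of the rest.

The quickest check is to fit all markers together using GBLUP, for example in rrBLUP, with fivefold cross-validation. If that predicts height clearly better than your three QTL, undetected loci are contributing. Then rescan with the three as cofactors, using 1,000 permutations for the threshold, and test for interactions among them.

If prediction is poor, look at the map and the heritability estimate. Gaps over about 20 cM can hide a sizeable QTL, so add markers there, especially around sdw1 on 3H if your parents differ for it. Check that genotype and phenotype IDs match, too, because mislabelled lines weaken QTL while leaving heritability high. A single trial can inflate heritability by including genotype by environment effects, and if your 0.8 applies to line means, the mapping should use those same means.

If that all holds up, report three QTL explaining 18% of phenotypic variance, or roughly 23% of genetic variance. To find more, additional lines will help more than additional replicates.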